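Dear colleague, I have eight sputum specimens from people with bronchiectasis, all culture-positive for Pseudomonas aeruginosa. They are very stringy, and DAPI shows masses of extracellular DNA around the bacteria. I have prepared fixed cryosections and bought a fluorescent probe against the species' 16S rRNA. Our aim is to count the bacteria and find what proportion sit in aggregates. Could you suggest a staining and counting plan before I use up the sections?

Standard FISH will suit these specimens. DNA-rich sputum causes false negatives when the target is extracellular RNA complexed with the DNA fibres, and that calls for a light DNase I treatment before probing. Your probe binds ribosomes inside bacteria, so you can leave that treatment out. It could also loosen the aggregates you want to count.

1. Take the sections through your usual ethanol series to permeabilise and dehydrate them.
2. Hybridise at the temperature and formamide concentration validated for your probe, then perform the matching stringent wash.
3. Include cultured P. aeruginosa as a positive control, and put a nonsense probe on an adjacent section to reveal nonspecific sticking.
4. Counterstain with DAPI and collect stacks from systematically spaced fields, so that conspicuous clumps are not favoured.
5. Define an aggregate before counting, then divide the probe-positive cells within aggregates by all probe-positive cells for each specimen.

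If the controls behave, read the labelled rods as P. aeruginosa and report one proportion per patient. Unlabelled DNA around them is no reason to alter the protocol.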